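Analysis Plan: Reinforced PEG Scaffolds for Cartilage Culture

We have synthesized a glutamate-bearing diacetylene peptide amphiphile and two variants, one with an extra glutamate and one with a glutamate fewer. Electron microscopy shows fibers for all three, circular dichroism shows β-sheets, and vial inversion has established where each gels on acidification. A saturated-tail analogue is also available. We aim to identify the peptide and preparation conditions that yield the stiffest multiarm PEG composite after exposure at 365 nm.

Selection will rest on measured polymerization. Gelation, β-sheet intensity and initial stiffness will be treated as descriptive only, because strongly assembled peptides can react poorly. Acidifying to obtain a gel may lower polymer formation, apparently by moving monomers out of the geometry the reaction requires.

The reference condition will be pH 7 in water with no added salt. Free-flowing samples will be retained, since they can contain long, reactive fibers. Each peptide will be tested at 5 mM at pH 5, 7 and 9, with spectra acquired across exposures of 30 seconds to one hour.

The primary outcome will be absorbance integrated over 400 to 700 nm, compared at matched exposures. Absorbance at 640 nm divided by absorbance at 530 nm will describe polymer order, with higher values indicating the blue form. Neither will be reported as absolute conversion. A finer pH series will then surround the best condition.

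Composites will contain 50 mM amphiphile and 10% multiarm PEG, with every stock adjusted beforehand to the selected pH. The cross-linker will go in last. We will try a cationic linker first, because pairing it with anionic fibers can raise stiffness severalfold even if curing slows slightly. Once set, gels will be irradiated under mineral oil. All will receive the exposure needed for the slowest sample's modulus to plateau, provisionally 45 minutes under an intense lamp.

We will report storage moduli at 0.1% strain and 1 Hz before and after irradiation, together with their ratio. The saturated analogue will serve as the nonpolymerizing control. Measurements will be repeated after a day in culture medium, allowing for a severalfold loss of stiffness.

The neutral starting point has limited support, and this design will not establish the packing mechanism. We will accept an optimum elsewhere and repeat the screen after any change of sequence, salts or lamp.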